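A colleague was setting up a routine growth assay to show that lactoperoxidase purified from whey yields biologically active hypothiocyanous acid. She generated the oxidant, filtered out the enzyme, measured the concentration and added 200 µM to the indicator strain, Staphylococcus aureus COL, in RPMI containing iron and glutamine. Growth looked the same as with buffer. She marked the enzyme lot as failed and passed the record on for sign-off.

Repeat the assay in LB before rejecting this lot. RPMI seems less likely to quench the oxidant, yet COL shows little delay in it even at 250 µM, so good material would fail. In LB, 200 µM should interrupt growth for between one and two hours. Treat cultures in both media at an OD540 of 0.5 with one fresh preparation, include equal-volume buffer controls, and monitor for four hours. Suspect the preparation if LB also shows nothing. Keep the indicator strain unchanged, because evidence for this ranking extends only to COL.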